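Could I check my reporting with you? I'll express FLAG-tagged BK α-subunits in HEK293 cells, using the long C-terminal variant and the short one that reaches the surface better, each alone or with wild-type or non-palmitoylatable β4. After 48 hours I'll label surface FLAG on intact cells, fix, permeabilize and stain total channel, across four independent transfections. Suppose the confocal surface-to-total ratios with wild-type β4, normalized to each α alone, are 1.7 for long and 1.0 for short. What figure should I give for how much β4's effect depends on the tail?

Let's write down what we are dividing. For each variant, we have surface over total with β4, divided by surface over total without it. The surface and total stains differ in brightness, and the tails might affect antibody access, but each variant is compared with itself. With fixed, unsaturated imaging settings, those factors cancel.

What remains different is the starting point. The short variant already reaches the surface better, so could it simply have no room to rise? To conceal a 1.7-fold increase by running out of internal channels, it would need more than roughly 60% at the surface already. Overexpressed BK usually leaves a substantial intracellular pool, making that less likely, although our ratios cannot exclude a limit on export. Even then, the higher baseline is itself a consequence of the tail. A ceiling would change our explanation of the dependence while leaving the measured dependence intact.

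So we divide 1.7 by 1.0 and report that β4's fold effect is 1.7 times as large with the long tail: a 70% increase, against no detectable change for the short variant. We should give an interval from the four transfections and show both α-alone baselines, without claiming that β4 acts directly on the tail.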